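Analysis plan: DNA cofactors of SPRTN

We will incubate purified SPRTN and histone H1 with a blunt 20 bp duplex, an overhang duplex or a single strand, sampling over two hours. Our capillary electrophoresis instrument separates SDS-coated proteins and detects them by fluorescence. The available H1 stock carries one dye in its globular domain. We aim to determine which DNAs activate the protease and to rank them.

The usual analysis follows the area of the intact H1 peak, but that peak can also contain cleaved protein. With short blunt duplexes, SPRTN mainly removes about 2 kDa from the C-terminus. The remainder keeps the internal dye and roughly 90% of its mass, so a real activator can appear inactive.

We will therefore prepare H1 with a single dye on a cysteine at its extreme C-terminus and remove free dye thoroughly. A labeled peptide standard will establish whether the capillary separates 2 kDa products from residual dye. If it cannot, we will use Tris-Tricine gels. Integration will include the earliest peaks.

A DNA will count as activating if any product accumulates above the no-DNA and no-enzyme controls. Inactive SPRTN and purified duplexes will help exclude contaminating proteases and leftover single strands.

We will divide full-length fluorescence by its starting value, fit F(t) = P + (1 − P)exp(−kt), where P is the plateau, and rank by initial rate, k(1 − P). Products must rise as substrate falls. Fragment sizes will be reported separately, and conclusions will cover only the DNAs, salt and substrate tested.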